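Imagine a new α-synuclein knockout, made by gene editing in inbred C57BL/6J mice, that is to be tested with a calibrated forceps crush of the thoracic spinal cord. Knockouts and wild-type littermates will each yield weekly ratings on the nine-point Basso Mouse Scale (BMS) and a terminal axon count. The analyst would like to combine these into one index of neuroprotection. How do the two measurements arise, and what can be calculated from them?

An axon count reflects surviving structure. A walking score reflects both that structure and how effectively it is used, so the two need not move together. In constitutive B6;129 α-synuclein knockouts given a 75 kdyn T9 contusion, more axons survive just above the lesion centre while BMS is about two points below that of controls. That pattern cannot be assumed for your line and crush, but if it carries over, a combined index would cancel two real effects.

First calculate, from blind, drug-free scores on days 7 and 14:

Gap = mean littermate BMS − mean knockout BMS.

Without a deficit, use ordinary BMS. With one, try changing circuit activity over an interval too short for axons to regrow. Give both genotypes the dopamine D1/D5 agonist SKF-81297, which briefly improves the B6;129 knockouts, at 1 mg/kg intraperitoneally. Rescore blind:

Gain = BMS 15 minutes after injection − BMS before injection.

A gain with unchanged movement time points to unused capacity. It cannot establish deficient dopamine, since any low scorer might respond. Drop the index and report counts, drug-free scores and any gains separately.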